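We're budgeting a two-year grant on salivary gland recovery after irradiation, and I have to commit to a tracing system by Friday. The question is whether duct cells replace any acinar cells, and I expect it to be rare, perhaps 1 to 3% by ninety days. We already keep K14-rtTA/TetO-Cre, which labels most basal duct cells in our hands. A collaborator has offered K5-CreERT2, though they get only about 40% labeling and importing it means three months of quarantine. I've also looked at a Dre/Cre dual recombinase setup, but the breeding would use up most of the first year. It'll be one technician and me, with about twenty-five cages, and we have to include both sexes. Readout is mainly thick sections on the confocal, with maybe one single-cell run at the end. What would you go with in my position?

I'd commit to K5-CreERT2 and start the import now. At 1 to 3%, false labeling matters more than incomplete labeling, and TetO-Cre can fire without doxycycline during a long injury chase. With 40% labeling you'd expect roughly 0.4 to 1.2% of acinar cells to be marked, which is countable in thick sections. Dre/Cre costs too much of your time and cage space.

During quarantine, use your K14 mice to settle irradiation and imaging, including an irradiated no-dox group taken to ninety days. If their acinar background is well below your expected signal, say under 0.1%, that line becomes your independent confirmation and your fallback.

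CreERT2 can leak too, so budget for induced and uninduced mice, each with and without irradiation, plus a baseline harvest. Start with about four per sex per group in staggered cohorts. Typical settings are tamoxifen at 75 to 100 mg/kg for three to five days, a washout of at least three weeks, and 10 to 15 Gy to the neck. Allow another three months after quarantine for reporter crosses, or ask for mice already carrying one.

Score clones using nuclear Mist1 together with AQP5, and examine the sexes separately because their submandibular ducts differ. Keep the single-cell run optional, since imaging will measure such rare events better.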